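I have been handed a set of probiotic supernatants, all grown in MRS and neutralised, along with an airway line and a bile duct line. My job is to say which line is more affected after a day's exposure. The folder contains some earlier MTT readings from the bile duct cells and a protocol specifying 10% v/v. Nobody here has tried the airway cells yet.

I must first titrate uninoculated, pH-matched MRS on each line, in twofold steps from 4% to 0.0625%. Broth alone can halve BEAS-2B's MTT signal at around 3%, a tenth of what H69 requires, so the inherited dose may not transfer. That guidance rests on little evidence, and my own curves will decide.

I'll pick a concentration at which broth leaves both lines about 90% viable, even if it is far below 1%, and compare supernatant-to-broth viability ratios there. A matched control at 10% is useless if its cells are already badly damaged.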